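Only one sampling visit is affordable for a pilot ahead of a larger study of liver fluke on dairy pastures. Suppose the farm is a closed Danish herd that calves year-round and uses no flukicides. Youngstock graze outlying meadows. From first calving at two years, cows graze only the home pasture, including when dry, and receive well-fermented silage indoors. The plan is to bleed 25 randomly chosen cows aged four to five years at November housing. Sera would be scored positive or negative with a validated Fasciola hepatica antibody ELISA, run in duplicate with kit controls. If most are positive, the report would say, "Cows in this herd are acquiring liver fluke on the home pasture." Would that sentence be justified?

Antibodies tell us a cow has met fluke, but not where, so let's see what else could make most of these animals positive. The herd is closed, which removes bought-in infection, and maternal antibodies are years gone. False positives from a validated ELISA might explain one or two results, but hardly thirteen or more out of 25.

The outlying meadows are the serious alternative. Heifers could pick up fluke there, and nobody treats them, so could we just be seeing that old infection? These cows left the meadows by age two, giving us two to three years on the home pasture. Let's imagine that pasture is perfectly clean and work out what we'd see. Most heifers could come home infected. Their burdens would shrink over the following years, but with no dosing, nothing guarantees they reach zero, and a handful of flukes may be enough to keep antibodies up. Our test would score each such cow just as it scores one infected this summer.

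Whether that leaves two positives or twenty isn't something I can reason out. It takes experimental evidence, and the little we have is that many untreated cows seem to stay positive for years on the strength of their heifer infections. There's no dependable percentage, but a majority at four to five years old is credible. So the clean pasture I've imagined could give the same result as a contaminated one, and bleeding more cows of this age wouldn't separate them.

Then I wouldn't write that sentence. I'd make the visit and report that exposure is common in older cows, with its origin undetermined. I'd also ask the laboratory for the actual antibody levels, as low to moderate ones would lean towards old infection. The deciding check has to wait for the larger study: find cows that are negative in spring, keep them on the home pasture, and bleed them again in November.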